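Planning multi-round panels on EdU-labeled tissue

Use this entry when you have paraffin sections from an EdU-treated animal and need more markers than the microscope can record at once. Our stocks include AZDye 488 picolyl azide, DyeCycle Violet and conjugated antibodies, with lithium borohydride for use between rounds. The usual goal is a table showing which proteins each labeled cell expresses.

1. **Never schedule a green marker after the click.** Unlike Alexa Fluor 488 antibodies, clicked AZDye 488 survives repeated bleaching, so EdU nuclei would falsely score positive.
2. **Image essential green antibodies beforehand.** Then apply borohydride at 1 mg/mL for 15 minutes, which leaves later EdU detection intact.
3. **Photograph after every bleach at the next round's settings.** Once you restain, old and new signals cannot be told apart. At matched settings, the fraction remaining is (after − background) / (before − background).
4. **Click once green is clear.** Use PBS with 0.2 µM azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid for 30 minutes. Excess azide adds background.
5. **Align on DyeCycle Violet.** It persists, so one application is enough.
6. **Omit the later antibody on a neighboring section.** The proportion of EdU nuclei still called positive estimates your false-positive rate.
7. **Repeat step 3 on a clicked test slide when changing dye, preparation or bleach.** The evidence behind this rule is qualitative and limited to mouse paraffin tissue.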